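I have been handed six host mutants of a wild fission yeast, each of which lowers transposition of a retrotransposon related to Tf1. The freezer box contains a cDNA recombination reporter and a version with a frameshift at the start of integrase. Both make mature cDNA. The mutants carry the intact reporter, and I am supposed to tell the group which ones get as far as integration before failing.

A quick ranking against the frameshift could put mutants with earlier defects on my integration list. My strains encode integrase, and the protein may support recombination even when it cannot integrate anything. In Tf1, inactive integrase leaves about two-thirds of normal recombination, while missing integrase leaves under half. Matching the frameshift there means being a third short.

I cannot borrow those values for another element, so my first job is to make several active-site substitutions. They must abolish integration while preserving protein and cDNA.

Then I will count recombinants per viable cell in liquid cultures, running everything together and dividing by wild type. The catalytic mutants' mean is my baseline B. For each host mutant's value R, I will report R/B and flag any R below a cutoff set slightly under B, guided by allele and replicate scatter.

I also need to blot cDNA and set aside strains with Gag or integrase down twofold or more. Whatever survives is a late-step candidate, with a direct role still unproven.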